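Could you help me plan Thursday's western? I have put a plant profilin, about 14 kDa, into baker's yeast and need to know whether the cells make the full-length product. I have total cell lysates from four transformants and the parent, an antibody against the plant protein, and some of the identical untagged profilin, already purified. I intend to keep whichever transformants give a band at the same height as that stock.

Judge height against profilin mixed into parent lysate, and include that lane on Thursday. Lysate can hold small proteins back, so your rule might discard good transformants. Spike before adding sample buffer, aim for comparable band strength, and use equal cell equivalents from matched cultures. Run pure profilin, spiked parent, transformants and plain parent together. Keep transformants whose band matches the spiked one and is missing from plain parent. This slowing is known from a single bacterial protein, so let the first two lanes tell you whether yeast lysate causes it.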